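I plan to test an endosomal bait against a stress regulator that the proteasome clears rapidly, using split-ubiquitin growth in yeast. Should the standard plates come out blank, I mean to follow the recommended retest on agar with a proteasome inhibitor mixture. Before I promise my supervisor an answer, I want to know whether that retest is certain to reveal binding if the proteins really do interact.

It is not certain, but it is the reasonable first thing to try. The mixture gives a signal for Tco89 bait and Rts3 prey in NMY51, where ordinary plates give none, probably by protecting Rts3. My regulator is a different protein, so I need to see for myself whether it responds.

First, I will run ordinary plates. A clear signal with clean controls would finish the job.

Second, if the pair is negative, I will pour selective and growth-control SD agar with 75 µM MG-132, 0.5% DMSO and 0.003% SDS. The known benefit belongs to that whole combination, so I will copy it before adjusting anything. I will also pour plain plates and plates with only DMSO and SDS. Rapamycin is a poor substitute: it protects Rts3 in refed cultures, but on plates it risks suppressing the growth I need to score.

Third, I will spot my pair and the positive and negative control preys on every medium, then score after three days at 30°C. The growth-control plates will show whether the cells tolerate the treatment.

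Fourth, I will immunoblot both fusions under each condition. This tells me whether the treatment actually raised the regulator's level and whether the bait changed too.

Fifth, I will interpret growth and protein together. A pair-specific signal only on the full mixture, with more regulator, supports masking by degradation, though other drug effects remain possible. A signal on DMSO and SDS alone, absent from plain plates, points to those additives. A negative control growing under selection points to background. A signal without more regulator suggests another drug effect, such as stabilization of the bait or released reporter factor. No signal and no extra regulator tells me nothing about binding.

I will promise my supervisor a controlled retest, and if it is negative without the regulator accumulating, I will leave the pair open and use another binding assay.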